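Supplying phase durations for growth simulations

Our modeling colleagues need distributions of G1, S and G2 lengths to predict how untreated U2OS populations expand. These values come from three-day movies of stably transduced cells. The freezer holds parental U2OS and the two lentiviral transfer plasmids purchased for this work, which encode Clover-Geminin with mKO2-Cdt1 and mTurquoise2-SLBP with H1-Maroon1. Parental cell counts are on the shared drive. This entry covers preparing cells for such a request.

The SLBP plasmid also carries H1-Maroon1, whose stable lentiviral expression can reduce U2OS proliferation. Used unchanged, it could bias every simulation toward slow growth.

1. Cut out the histone fusion before packaging, because the remaining reporters distinguish all three phases. Verify the EcoRI sites, digest, gel-purify, religate and sequence the junction.
2. Add neomycin resistance to this vector and hygromycin resistance to the other, because no remaining color is constant. Package separately, transduce with both and select for four to seven days.
3. Sort asynchronous cells at least 48 hours after passage, following the cycling path on a Geminin versus SLBP plot, so that dividing cells found the line.
4. Reject Geminin-low cells with peak Cdt1 and SLBP. Many are quiescent or senescent and would give the G1 distribution a misleading tail. Locate them by low Ki67 and high p21 in a parallel dish.
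5. Check parental growth, DNA content and a three-day pilot against the new line's readouts before releasing values. Evidence on the histone is sparse, and deletion alone does not guarantee normal timing.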